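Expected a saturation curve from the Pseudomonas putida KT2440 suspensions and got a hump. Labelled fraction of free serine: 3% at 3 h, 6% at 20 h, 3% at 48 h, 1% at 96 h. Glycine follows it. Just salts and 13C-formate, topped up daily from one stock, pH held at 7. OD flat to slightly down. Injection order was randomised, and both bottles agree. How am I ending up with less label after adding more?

Most likely, assimilation is fading as the cells starve, while protein breakdown keeps releasing unlabelled serine and glycine. Free pools turn over, so their enrichment reflects recent supply and can fall. Wild-type KT2440 can't grow on formate and mostly oxidises it to CO2, which fits your OD. That yields only one NADH per formate, while assimilation costs ATP and reducing power, so cells can starve despite top-ups.

The hump alone doesn't prove starvation. Measure formate in any saved supernatants, then give aliquots of fresh and 72-hour cells a three-hour pulse in new medium:

- If old cells label poorly, they have probably run short of energy or acceptor. Try 0.5 mM glucose alongside the tracer, and plate for viability in case they are dying.
- If old cells label well and formate was absent before top-ups, they were burning each dose before you sampled. Feed continuously, or always sample at the same short interval after feeding.
- If old cells label well and formate had accumulated, suspect inhibition by formate or salt, and replace only what is consumed.

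Compare labelled and unlabelled amounts in your existing data too. A steady labelled amount in a growing pool means dilution, while a falling amount suggests less synthesis.

For the next run, concentrate sampling between 3 and 30 hours, or take a single harvest at about 20 hours, since late samples understate assimilation. Measure residual formate every 5 to 12 hours, and harvest sooner if consumption slows sharply. If you need cumulative incorporation, measure 14C in protein, since protein-bound 13C may be too dilute in non-growing cells.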